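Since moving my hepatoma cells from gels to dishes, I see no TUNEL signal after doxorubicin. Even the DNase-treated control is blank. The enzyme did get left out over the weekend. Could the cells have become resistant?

A dead TdT enzyme is by far the likeliest explanation. DNase-treated cells should label whether or not they're resistant, so this run says nothing about resistance.

Get fresh enzyme, keep it on ice, and test it on a DNase control before using real samples. If that's still blank, try fresh DNase and labeling mix, then check permeabilization. Fixing in 4% paraformaldehyde for 15 minutes, followed by 0.2% Triton X-100 for 10 minutes, usually works.

On the repeat, collect the floating cells too, because apoptotic cells wash off dishes easily. Use a far-red label if possible, since doxorubicin fluoresces in the nucleus.

Stiff surfaces can reduce drug sensitivity, so compare gels and dishes side by side once the control works. A cleaved PARP blot would let you check in the meantime.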